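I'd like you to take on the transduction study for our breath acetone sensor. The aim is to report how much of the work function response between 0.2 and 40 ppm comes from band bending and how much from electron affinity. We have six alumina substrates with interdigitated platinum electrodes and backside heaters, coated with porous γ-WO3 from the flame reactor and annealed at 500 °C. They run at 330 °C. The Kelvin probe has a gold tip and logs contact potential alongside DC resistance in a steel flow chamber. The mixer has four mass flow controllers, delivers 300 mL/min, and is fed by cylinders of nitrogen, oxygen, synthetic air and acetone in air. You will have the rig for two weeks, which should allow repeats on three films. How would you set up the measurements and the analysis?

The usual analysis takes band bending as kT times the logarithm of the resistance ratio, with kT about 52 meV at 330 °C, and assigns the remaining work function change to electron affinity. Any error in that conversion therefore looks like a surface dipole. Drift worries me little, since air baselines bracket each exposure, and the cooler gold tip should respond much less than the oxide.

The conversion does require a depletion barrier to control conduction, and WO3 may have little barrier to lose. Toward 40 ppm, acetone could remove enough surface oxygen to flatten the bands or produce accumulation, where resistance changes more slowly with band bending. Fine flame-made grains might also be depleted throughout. An oxygen series might supply the conversion, but does oxygen change only the quantity I want to calibrate? Any that adsorbs without taking charge could alter the surface dipole while barely affecting resistance. That is as far as argument goes. It has been found only by experiment on flame-made γ-WO3 that resistance against work function can double back during a dry oxygen series, leaving no reference line. The evidence is thin and the cause unproven, so I will check my own films.

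Each of three films will get dry acetone steps from 0.2 to 40 ppm at constant oxygen, fitted on their own, with one step repeated at half flow to look for consumption. A short oxygen series will count as a reference only if both signals rise reversibly and log resistance is linear in work function. Otherwise I will show it unfitted and report the split as a range for conversions from kT to 2kT, noting that even a straight acetone line can hide a proportional affinity change.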